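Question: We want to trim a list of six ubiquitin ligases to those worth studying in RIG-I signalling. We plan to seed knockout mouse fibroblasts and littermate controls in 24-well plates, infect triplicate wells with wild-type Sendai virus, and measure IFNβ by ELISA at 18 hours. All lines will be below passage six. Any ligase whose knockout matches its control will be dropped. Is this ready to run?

Best answer: You would be discarding candidates on one output from one stimulus, and that stimulus interferes with the pathway it triggers. An assay like this can catch an essential component while overlooking a partial contributor, because the response that survives the interference may not depend on everything the pathway normally uses. Any branch you don't measure can also fail unnoticed.

Sendai makes the interferon antagonists C and V, and your ELISA doesn't separately report on NF-κB or IRF7. Your errors would therefore tend towards dropping good candidates. TRAF6 would probably fail your screen: it contributes to RIG-I signalling, yet fibroblasts lacking it make normal interferon with this virus. Antagonism is a plausible but unproven explanation, and nobody knows how many other proteins behave this way.

Strong, equal interferon with wild-type Sendai is not enough to cross a ligase off. Add established C- or V-deficient strains at the same dose and time, along with Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Assay every supernatant for IL-6 and IFNα as well as IFNβ. For lines that still look normal, check IκBα transcripts for NF-κB, dimerisation for IRF3, and a time course of non-α4 IFNα transcripts for IRF7, including early samples. Drop a ligase only when it looks dispensable across those stimuli and branches.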